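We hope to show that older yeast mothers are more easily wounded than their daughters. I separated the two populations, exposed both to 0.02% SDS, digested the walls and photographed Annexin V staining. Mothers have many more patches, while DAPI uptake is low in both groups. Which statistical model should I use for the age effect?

Rescore before modelling, because bud scars expose phosphatidylserine without injury and could create your entire age effect. Repeat with a Calcofluor white counterstain, rejecting patches on chitin rings but retaining those on chitin spots, which mark wounds. Model the fraction of cells with non-scar patches against age, treatment and their interaction. Evidence for scar staining is sparse, so verify it in untreated mothers.

Rapid calcium-dependent resealing probably conceals most wounds from DAPI. Retest undigested cells for 15 minutes with SDS, 20 mM EGTA, both and neither. High uptake only with both supports wounding.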